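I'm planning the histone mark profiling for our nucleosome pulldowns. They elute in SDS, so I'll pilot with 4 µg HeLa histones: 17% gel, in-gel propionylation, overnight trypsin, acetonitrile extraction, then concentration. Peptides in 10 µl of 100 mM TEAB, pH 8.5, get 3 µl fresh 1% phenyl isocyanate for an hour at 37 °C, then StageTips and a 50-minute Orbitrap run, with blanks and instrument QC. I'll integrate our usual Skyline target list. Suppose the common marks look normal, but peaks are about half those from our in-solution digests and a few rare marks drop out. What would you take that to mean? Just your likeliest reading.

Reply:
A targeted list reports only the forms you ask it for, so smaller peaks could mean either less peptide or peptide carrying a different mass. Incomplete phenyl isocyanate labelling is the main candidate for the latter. Has this recipe been shown to work on peptides that came out of a gel? Your in-solution digests don't test that, and partial labelling would shrink peaks, preserve common ratios and hide rare marks just as physical loss would.

How well it transfers can only be learned at the bench. Experimental results suggest that 1% reagent for an hour tends to leave an appreciable fraction of gel-extracted peptides unlabelled, though the evidence is slim and the reason unknown.

My likeliest reading is incomplete labelling. Look for the free amino-terminal forms of a few abundant peptides in the raw files to gauge it, and move to 3 µl of fresh 5% phenyl isocyanate in acetonitrile for 90 minutes at 37 °C before running the pulldowns.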